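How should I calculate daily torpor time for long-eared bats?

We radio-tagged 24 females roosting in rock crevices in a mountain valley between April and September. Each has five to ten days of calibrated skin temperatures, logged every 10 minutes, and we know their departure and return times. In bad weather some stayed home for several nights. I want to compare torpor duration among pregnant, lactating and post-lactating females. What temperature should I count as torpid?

Give each female her own threshold: **the 80th percentile of all her valid readings, minus 3°C**. For example, a percentile of 34.5°C gives 31.5°C. Use her entire tracking period, as she may never warm up on a given day.

It is tempting to take her most common temperature, or the one just before she leaves, as normal. But a bat that sits out bad weather can be cold for so long that her mode is a torpid value, and her skin may still read low at departure. Either reference pulls the threshold down and erases real torpor. This especially affects early-spring and post-lactating females, so it can bias the very comparison you want.

Before scoring anything, draw the percentile and threshold across every trace. The percentile must pass through clearly warm readings, which requires her to be warm for more than roughly 20% of the record. Line up the thresholds by class as well. If one is below about 30°C, or a prolonged cold spell comes out as normal, the rule has failed for that bat.

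Then do the scoring:

1. Start each day at her last return to the roost and end it when she next emerges. When she stays in overnight, use midnight to midnight.
2. Drop days with more than 60 minutes missing.
3. Mark a bout wherever at least two readings in a row are under threshold.
4. Sum bout minutes per day, and note the day's lowest temperature, which needs no threshold.

Retain the failed bats, but report their durations as minimum estimates. As reasonable though untested safeguards, rerun without them, try a higher percentile and different margins, and check that daily lows show the same class pattern.

The 80 and the 3 are practical choices that have not been validated physiologically, and their advantage over other rules is unmeasured. No percentile helps a bat with no warm readings. Skin may also be as much as 6°C from core, so a firmer threshold needs core temperature or metabolism recorded alongside it.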